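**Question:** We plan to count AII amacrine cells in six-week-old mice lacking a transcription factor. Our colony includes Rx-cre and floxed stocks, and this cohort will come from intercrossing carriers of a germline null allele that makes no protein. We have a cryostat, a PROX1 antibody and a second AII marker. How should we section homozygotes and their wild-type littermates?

**Best answer:** Whenever a slice represents a whole mutant tissue, ask whether all its cells are really mutant. If a gene has to be removed cell by cell, some may keep it and soften the phenotype. Rx-cre can do this, deleting fully in nasal retina and patchily elsewhere, which calls for nasotemporal sections and staining survivors for the protein.

But that requires a recombination step that can fail. Your homozygotes inherit two null copies, so no retinal cell has a working gene to keep.

Cut ordinary dorsoventral sections through the optic nerve head. Count bright PROX1-positive nuclei bordering the inner plexiform layer at matched eccentricities, and confirm any loss with your second marker.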